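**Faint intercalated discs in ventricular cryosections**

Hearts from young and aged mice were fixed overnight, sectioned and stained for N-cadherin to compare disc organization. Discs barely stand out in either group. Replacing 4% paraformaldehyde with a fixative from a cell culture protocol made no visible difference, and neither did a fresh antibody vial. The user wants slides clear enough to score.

**Likely cause:** If the replacement was glyoxal with acetic acid, both fixatives may be failing. In heart, less than 1% acid can erase glyoxal's advantage, so the tie does not rule out fixation.

**Remedy:** Perfuse fresh hearts with 3% glyoxal in PBS alone (1.5 mL of 40% stock plus 18.5 mL PBS), and immerse overnight at 4°C. Leave out acid and ethanol. Avoid escalating to 9% glyoxal/8% acetic acid, which shrinks fibers.

**Check:** Evidence is limited, so compare disc contrast against tissue fixed in paraformaldehyde for only 15 minutes.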